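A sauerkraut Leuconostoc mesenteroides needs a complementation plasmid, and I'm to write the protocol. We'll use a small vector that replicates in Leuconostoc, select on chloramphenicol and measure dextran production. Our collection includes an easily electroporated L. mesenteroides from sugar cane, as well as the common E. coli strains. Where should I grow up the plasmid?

Choosing a host also means choosing the marks on the DNA. Since even neighbouring lineages carry different defences, one lineage's disguise can be what gives the DNA away in another.

Methylation from the cane strain might therefore reduce my sauerkraut transformants, and I'd waste time adjusting the pulse. That is only a hunch for Leuconostoc. In bifidobacteria, though, plasmid from within the species really can transform worse than unmethylated plasmid, probably owing to methylation-dependent cutting, so partial protection can't be presumed.

I'll borrow their default: without a recipient-derived or verified matching donor, purify the checked construct from dam⁻ dcm⁻ E. coli. To test the hunch, I'll run equal amounts of that and cane-strain plasmid in triplicate on one batch of sauerkraut cells, with a blank. Only a clear gain in colonies per microgram would make me switch to the cane strain.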